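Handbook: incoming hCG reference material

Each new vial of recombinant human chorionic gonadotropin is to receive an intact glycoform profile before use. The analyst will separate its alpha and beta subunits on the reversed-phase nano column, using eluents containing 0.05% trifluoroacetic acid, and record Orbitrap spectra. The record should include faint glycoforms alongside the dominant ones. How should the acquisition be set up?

The trifluoroacetic acid matters, because its adducts split the signal, even if you halve or blend it.

1. Try All Ion Fragmentation at minimum energy. On an Exactive Plus, 10 eV reduces abundant alpha forms' adduct-to-parent ratios about tenfold.
2. Compare it with in-source dissociation and no dissociation, keeping column and source fixed, because in-source dissociation can fail.
3. Choose whichever helps most without lowering sialylation, since preserved proportions aren't guaranteed.
4. If adducts still interfere and you can spare resolution, keep All Ion Fragmentation and switch entirely to 0.05% difluoroacetic acid, which nearly eliminates them.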